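Why should adding one thing make another look feeble? Biochemists watch proteins bind labelled DNA in a gel. A flood of random DNA can erase the signal even when the protein is highly selective, possibly because sheer numbers let poor partners occupy it. The protein is then dismissed as indiscriminate.

Yeast engineers meet something similar when they anchor enzymes on the cell's fat droplets. Anchoring several can yield less product than anchoring the best alone, probably because the surface runs out. In both cases, demand grows while something everyone needs stays fixed.

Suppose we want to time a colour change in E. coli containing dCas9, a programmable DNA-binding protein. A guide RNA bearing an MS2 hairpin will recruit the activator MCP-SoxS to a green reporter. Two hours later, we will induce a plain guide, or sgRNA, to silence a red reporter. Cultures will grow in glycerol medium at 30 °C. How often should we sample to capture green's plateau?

From the second hour, dCas9 has two claimants. It is the counterpart of the gel's protein and the droplet's surface, and the newcomer may crowd out the first guide. The analogies cannot say who wins, but in this system a plain sgRNA can remove much of the activation, even with no gene to target. It probably captures dCas9 more readily. Green could level off early, and frequent sampling would merely time that artefact precisely.

Laboratories' experiences are mixed, so test before scheduling. Since both guides are needed, give both the same b2 scaffold with one MS2 hairpin. Aim one about 81 bases upstream of green's transcription start, and the other downstream of red's promoter, where it still represses despite recruiting SoxS. Confirm that red falls, and that inducing a targetless version leaves green unchanged. Choose the sampling interval from that pilot's curve.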